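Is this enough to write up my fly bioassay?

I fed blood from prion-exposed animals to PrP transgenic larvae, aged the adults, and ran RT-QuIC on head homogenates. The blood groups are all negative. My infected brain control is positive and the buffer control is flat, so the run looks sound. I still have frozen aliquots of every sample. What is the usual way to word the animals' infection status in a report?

Writing "uninfected" could misclassify every infected animal you sampled. Your positive control only shows that the readout works for brain. Flies given infected blood can lose mobility and die early with no detectable seeding, perhaps because blood prions are scarcer or propagate differently. Another passage is unlikely to rescue the signal.

Use your aliquots as follows.

1. Give third-instar larvae 250 microlitres of 1:100 blood on their food, using PrP and driver-matched non-PrP lines.
2. Run buffer and identically handled blood from uninfected and confirmed infected donors. Spiking blood with brain would repeat your original problem.
3. Follow climbing with age in three vials of 15 mated females of equal age, and obtain one slope per vial.
4. Count deaths three times a week and apply a log-rank test.

Write "presumptively positive" when only PrP flies deteriorate significantly faster than their uninfected-blood controls, especially if they also die sooner. Write "not detected" when neither line responds. Repeat if both suffer, controls fail, or climbing and survival disagree. Diagnostic accuracy is unknown, so verify positives in donor material.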